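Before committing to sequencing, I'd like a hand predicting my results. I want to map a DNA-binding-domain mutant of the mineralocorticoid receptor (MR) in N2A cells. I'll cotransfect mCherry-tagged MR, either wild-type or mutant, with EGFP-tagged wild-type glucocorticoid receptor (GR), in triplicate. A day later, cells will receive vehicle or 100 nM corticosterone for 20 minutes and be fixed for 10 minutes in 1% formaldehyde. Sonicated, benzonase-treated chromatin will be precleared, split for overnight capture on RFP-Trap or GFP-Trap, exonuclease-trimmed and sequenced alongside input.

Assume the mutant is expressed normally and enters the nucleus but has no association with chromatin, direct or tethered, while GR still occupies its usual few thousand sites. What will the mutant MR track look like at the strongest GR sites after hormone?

With no mutant MR on chromatin, any peak in its track would have to come from the capture or from the comparison. One route is RFP-Trap pulling down EGFP-GR, which would reproduce the GR pattern most visibly at the strongest sites. However, mCherry and EGFP come from different organisms and share only roughly 30% of their sequence, and these nanobodies discriminate well between them. Cross-capture sufficient to make convincing peaks is unlikely.

The other consideration is that your references don't cancel background perfectly. Input never meets the beads, and vehicle-treated cells lack both the hormone-induced opening of GR sites and the full nuclear load of MR. Accessible DNA can therefore be slightly overrepresented after hormone through easier fragmentation, bead sticking or chance crosslinking. To mimic binding, though, this would have to give several-fold enrichment with sharply positioned exonuclease stops. After a standard ten-minute fixation, preclearing and washing, a low, diffuse bump is much more plausible.

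I expect the mutant MR track to be essentially flat at the strongest GR sites, close to input and vehicle, with at most small bumps like those at other open regions. It should lack a reproducible, hormone-induced footprint over the response elements, while the GFP-Trap half of the same chromatin shows strong GR peaks. Plot it on the same scale as wild-type MR, whose peaks will confirm that the RFP capture worked, since autoscaling can make a few background reads look substantial.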